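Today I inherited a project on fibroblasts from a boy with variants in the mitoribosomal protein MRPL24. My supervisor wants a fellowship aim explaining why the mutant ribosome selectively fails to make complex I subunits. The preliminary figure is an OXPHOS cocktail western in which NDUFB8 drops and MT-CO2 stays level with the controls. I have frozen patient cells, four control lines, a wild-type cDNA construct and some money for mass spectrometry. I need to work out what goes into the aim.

The whole aim assumes that complex IV escapes, and my only support is one MT-CO2 band. In fibroblasts with defective mitoribosomes, that band can be preserved while the enzyme is deficient. Perhaps residual synthesis maintains a long-lived protein, though that is untested. I could spend a fellowship explaining selectivity that doesn't exist.

First come the two experiments that decide the premise. I'll send cells for respiratory chain enzyme assays and blot nuclear-encoded COX4. Since COX4 migrates around 17 kDa, near NDUFB8, I'll detect it with a rabbit antibody in a different fluorescence channel from the mouse cocktail. Total protein will be my loading reference, as COX4 itself may fall.

Next I'll spend the proteomics money on whole-cell samples, including all four controls. For every subunit I'll compute log2(patient/control mean), then arrange the values by complex and by large or small ribosomal subunit. I'm looking for groups that move together, including a subtle drop in complex III. I expect complex II to stay put, while both halves of the ribosome might decline.

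I'll fix my criteria now. Complex IV is deficient if activity falls below the testing lab's range. Its abundance is reduced if either marker or the subunit group repeatedly falls below the controls. I can call it spared only with normal activity and several normal subunits. If it is affected, the aim becomes one about combined deficiency.

Then I'll put the cDNA or a control vector into both patient and control cells, taking patient/control ratios within each vector. Only the cDNA should improve deficits caused by MRPL24. I'll include uncoupled respiration, since basal rates may barely register a rescue.

Any claim about which proteins the ribosome makes will need pulse labeling. Misleading MT-CO2 bands are only thinly documented, and COX4 isn't guaranteed to do better, so I'll let these measurements decide. Even true sparing here might not extend to muscle or heart. For now, my draft will describe complex IV as undetermined.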